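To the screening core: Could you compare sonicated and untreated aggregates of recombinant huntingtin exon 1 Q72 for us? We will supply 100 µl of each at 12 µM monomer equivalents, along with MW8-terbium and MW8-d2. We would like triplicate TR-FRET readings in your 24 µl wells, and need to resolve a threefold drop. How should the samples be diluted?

From the core: The dilution depends on the fact that nothing is washed out of these wells. An assay that looks for neighbouring labels amid an excess of free ones can need a surprising amount of target, probably because a few productive pairs are lost in the background. Your aggregates have to supply those pairs. At the low nanomolar levels customary for immunoassays, we suspect both samples would read as blank, hiding any effect of sonication.

With Q46 aggregates, MW8/MW8 TR-FRET starts to register at roughly 40 nM and covers about two log units. The same antibodies reach picomolar levels in washed electrochemiluminescence. Those figures rest on one construct, so Q72 needs its own check.

We will put 4 ng donor and 40 ng acceptor in each well and titrate both preparations twofold from 3 µM to about 20 nM. Provisionally, dilute tenfold in buffer with albumin and Tween-20, then mix 12 µl with 12 µl antibodies for 600 nM final. We will keep that concentration if it lies in the proportional region and 200 nM clears the measured limit several times over.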